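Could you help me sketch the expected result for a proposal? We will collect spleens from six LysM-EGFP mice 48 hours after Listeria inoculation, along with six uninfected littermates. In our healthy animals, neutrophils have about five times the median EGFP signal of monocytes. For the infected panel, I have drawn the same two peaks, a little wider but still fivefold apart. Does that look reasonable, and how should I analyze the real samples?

Redraw the infected peaks almost on top of each other, with a ratio approaching one. The reporter tracks lysozyme promoter activity, and in established splenic Listeria infection both populations express similar levels. Your healthy threshold would misclassify them. The evidence is limited and qualitative, so promise no exact overlap.

Acquire both groups at identical settings. Ignoring EGFP, divide live CD11b-positive cells into Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes.

For each mouse, calculate the neutrophil-to-monocyte ratio of median EGFP. To measure overlap, give both histograms the same bins, normalize each to a total of one, and sum the binwise minima. Half that sum is the lowest error achievable from brightness when the populations are equally common.

If the littermates show separate peaks and the antibodies still resolve both infected populations, merging probably reflects biology. Compare each population with its own baseline to learn whether monocytes brightened, neutrophils dimmed, or both. Wherever overlap is substantial, call cells identified by green fluorescence alone myelomonocytic.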